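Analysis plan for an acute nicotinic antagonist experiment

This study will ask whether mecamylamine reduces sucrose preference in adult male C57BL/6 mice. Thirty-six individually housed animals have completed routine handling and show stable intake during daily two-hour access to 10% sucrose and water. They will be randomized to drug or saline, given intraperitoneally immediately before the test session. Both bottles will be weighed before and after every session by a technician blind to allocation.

Water and sucrose intake will be corrected for empty-cage drip and analyzed before preference, defined as 100 × sucrose / (sucrose + water). An unfamiliar injection can lower this ratio through extra water drinking alone, despite prior handling. Uninjected sessions are therefore an unsuitable baseline.

Four such sessions will instead provide reference ranges. All mice will then receive saline immediately before each session, on consecutive days up to testing, because the response can persist under alternate-day injection. Preparation should take approximately two weeks.

Readiness will depend on post-injection water intake. Dosing will begin once water and preference have remained within reference ranges for three consecutive sessions, and saline injections will otherwise continue. Stable sucrose intake will not qualify. As this criterion is unvalidated and rests on sparse evidence, we will report the daily water values.

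The final three saline sessions will form the baseline, and changes will be compared between the concurrent groups. Increased water in both will prompt further habituation and retesting. Reduced preference without reduced sucrose intake will not be taken as showing diminished reward.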